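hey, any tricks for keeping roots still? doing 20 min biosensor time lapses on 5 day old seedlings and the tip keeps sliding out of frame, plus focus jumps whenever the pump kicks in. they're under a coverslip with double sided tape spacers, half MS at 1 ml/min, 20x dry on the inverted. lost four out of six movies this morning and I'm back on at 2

Pump pulses are probably flexing the coverslip and nudging a loose root. For 2 pm:

1. Pin the root under nylon mesh or a thin strip of 1% agarose in half MS, leaving the tip free. Anchor the shoot with a dab of vacuum grease.
2. Switch to gravity feed, or pump continuously at 0.2 to 0.3 ml/min. Recheck when treatments arrive.
3. Tape the tubing to the stage and keep the outlet wide open.
4. Let seedlings settle under flow for 15 minutes, and use focus lock if available.
5. Leave space ahead of the tip, which can grow 50 to 150 µm per movie.

Test two minutes with flow off, then on. Steady forward creep in both is growth, so zoom out. If jumps persist, use an open glass-bottom dish with an agarose slab over the root and pipette treatments in.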